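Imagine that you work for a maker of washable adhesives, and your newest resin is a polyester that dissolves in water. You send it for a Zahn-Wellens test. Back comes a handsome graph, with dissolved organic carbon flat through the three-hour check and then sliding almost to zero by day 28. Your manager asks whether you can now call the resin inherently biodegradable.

You cannot yet. Those three hours tell you nothing about fragments that form next week and settle onto the sludge. Much of that slide could be sorption. So repeat the 28 days in sealed bottles with CO₂ traps, at 250 mg/L solids and 80 mg/L test carbon, and measure both oxygen uptake and dissolved carbon in them. Subtract the blank's uptake and divide by the dose's theoretical oxygen demand. Expect a small lag from biomass growth. If oxygen falls far behind and misses 60%, you have shown removal, and you cannot claim a pass.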